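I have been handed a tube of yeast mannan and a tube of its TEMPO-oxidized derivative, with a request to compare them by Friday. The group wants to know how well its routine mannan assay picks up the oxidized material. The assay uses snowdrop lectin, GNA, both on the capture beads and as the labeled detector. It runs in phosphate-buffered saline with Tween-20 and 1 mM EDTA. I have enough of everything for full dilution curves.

I should run the ordinary side-by-side titration in the group's usual buffer and report the shift between the curves.

The oxidized mannan did make me pause. With a calcium-dependent lectin such as human mannan-binding lectin, 5 mM calcium can make carboxylated mannan look worse than it does at 30 mM or above. In that case I would compare both polymers across a calcium series before interpreting the gap. But GNA needs no calcium to bind, and this assay runs in EDTA with none added. There is no calcium-dependent binding to rescue. The group also wants to know how this particular assay responds, so its own buffer is the right condition.

My plan is as follows.

1. I will make both stocks from dried, weighed material, so that a concentration error does not pass for a binding difference.
2. I will prepare replicate twofold dilutions across the assay's working range, going low enough to escape saturation and high enough to see the weaker sample.
3. I will process both together, with the same bead lot, incubation times, washes and detector concentration.
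4. I will include polymer-free blanks and check specificity by competition with methyl α-D-mannoside. EDTA cannot serve as a negative control for this lectin.
5. After subtracting the blanks, I will calculate R as the oxidized concentration divided by the native concentration giving the same unsaturated signal.
6. I will repeat that calculation at several signal heights. If R is steady, I will report a relative response of 1/R with its variation between replicates. Otherwise I will show both curves and give the range.

My write-up will name the lectin and buffer, and explain that the response combines capture with detection. If anyone wants to put a weaker signal down to shorter chains, I will first ask for molar masses from size-exclusion chromatography with light scattering.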